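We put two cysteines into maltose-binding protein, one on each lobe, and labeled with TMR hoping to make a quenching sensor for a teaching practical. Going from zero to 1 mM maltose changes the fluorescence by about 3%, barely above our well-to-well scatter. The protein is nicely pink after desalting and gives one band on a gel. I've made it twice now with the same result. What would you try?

My best bet is that the dyes don't make or break contact when the lobes close, so you need different sites. TMR quenching depends on stacking, and a modest distance change may do nothing. Two quick checks are worth doing before you reclone.

First, measure labeling, because protein with only one dye is still pink. Take a spectrum in 6 M guanidine, correct A280 for the dye, and look for nearly two dyes per protein. If it's low, reduce with DTT, desalt, and immediately relabel with five dyes per cysteine.

Second, if you eluted from amylose with 10 mM maltose, your zero may already be saturated. The Kd is around 1 µM, so one desalting step can leave plenty. Dialyze extensively, or purify by a His tag without maltose.

If both are fine, compare native spectra with and without maltose. A strong 520 nm band in both means the dyes stay stacked, so move them apart, and check binding to amylose in case they have jammed the cleft. An ordinary shoulder in both means they never stack. Use the open and closed structures, 1OMP and 1ANF, to choose three or four exposed pairs about 10 Å apart when closed and much farther when open. If your pair already fits that, a short tether may be keeping the dyes from turning face to face, so try a TMR with a longer linker.

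If the practical is soon, MBP D95C labeled with IANBD is an established sensor and needs only one dye.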